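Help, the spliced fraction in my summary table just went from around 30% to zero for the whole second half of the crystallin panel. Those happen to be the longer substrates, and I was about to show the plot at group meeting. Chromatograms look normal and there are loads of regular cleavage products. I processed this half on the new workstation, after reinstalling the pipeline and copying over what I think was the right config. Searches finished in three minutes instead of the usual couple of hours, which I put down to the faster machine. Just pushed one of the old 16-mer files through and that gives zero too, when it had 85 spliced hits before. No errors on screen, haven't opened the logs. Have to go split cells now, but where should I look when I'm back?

Your new installation is almost certainly not searching spliced candidates. The old 16-mer dropping from 85 hits to zero rules out substrate length as the explanation, and three minutes suggests that only conventional products were searched.

Open that run's log beside its original and find how many spliced candidates were generated, or compare the database sizes.

If generation was skipped, compare the two configs. Look for splicing switched off, changed length limits, or your file being ignored in favour of defaults. The log may name the config it actually loaded.

If generation started but produced nothing, look for a missing dependency, a path pointing to the old machine or an unwritable temporary folder. Fix that and match the old software versions. If the spliced database is full-sized, check that the search really points to it.

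After the fix, rerun the 16-mer in a fresh output folder so that it can't reuse an empty cached database. Once you recover about 85 hits, reprocess everything run on the new workstation. If this takes more than an hour to track down, use the old machine if it's still available.

For group meeting, show the first half and mark the rest as awaiting reanalysis. Your raw files should be fine, so there's no reason to repeat the digests.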